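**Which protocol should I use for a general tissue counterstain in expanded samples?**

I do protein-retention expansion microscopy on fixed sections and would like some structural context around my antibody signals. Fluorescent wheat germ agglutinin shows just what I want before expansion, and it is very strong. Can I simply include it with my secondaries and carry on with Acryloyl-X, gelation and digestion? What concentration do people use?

**Best answer**

Buy the biotinylated form and copy its pattern onto a gel-anchored streptavidin. Acryloyl-X links proteins to the gel through amines, and wheat germ agglutinin (WGA) offers few lysines. Your secondaries should hold, while much of the lectin apparently leaves in the washes. A strong initial stain does not tell you what will remain.

Treat these quantities as unvalidated places to begin.

1. After mild permeabilization, incubate in biotinylated WGA at 5–20 µg/mL for a night or longer, then wash extensively.
2. Follow with acrylamide-modified streptavidin at 10–20 µg/mL overnight, and wash. **Do this before casting the gel.** Its acrylamide groups copolymerize, so losing the lectin later no longer erases the image. Exclude free biotin, including biotin blocking solutions, which would occupy your readout sites.
3. Use Acryloyl-X to secure the tissue proteins and antibodies, then polymerize and digest.
4. Clear out the protease and soak overnight in about 1 µM biotin-coupled fluorophore. Late addition protects the dye from polymerization chemistry.
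5. Wash and expand.

Not every lab gets the same outcome, and the loss has only been described qualitatively, so run two comparison sections. Omit WGA from one to see background from tissue biotin and nonspecific sticking. Label the other with your fluorescent WGA, and image the same anatomical volume before and after expansion without changing settings. Subtract background and sum the signal. The after-to-before ratio is your retention, R. Mean intensity scales by R/E³ for linear expansion E, and the roughly 50% quoted for antibodies cannot stand in for R.

Pick exposures using the expanded test gels, and inspect their full depth. Staining may stop a few tens of micrometers in, which calls for thinner slices or more incubation time. Uniformly weak signal is a reason to try digesting for less time. Expect a somewhat less dense label than before expansion. In brain, major dendrites are a realistic target, but the thinnest axons are not.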